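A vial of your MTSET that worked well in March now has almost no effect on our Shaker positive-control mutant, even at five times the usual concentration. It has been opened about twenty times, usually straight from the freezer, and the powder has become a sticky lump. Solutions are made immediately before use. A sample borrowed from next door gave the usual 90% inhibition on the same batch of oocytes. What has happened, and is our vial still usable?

Your MTSET has almost certainly hydrolyzed, and the vial should be replaced. The powder is hygroscopic, so opening it cold lets moisture condense on it. Twenty such openings would explain both the sticky lump and the lost activity. The borrowed sample's 90% inhibition shows that your mutant, oocytes and recording conditions are fine.

Drying the lump won't reverse the breakdown. Using more isn't a good workaround either, because the active concentration is unknown and you would also be applying more breakdown products.

For the replacement, these habits should prevent a repeat:

- Let the closed vial reach room temperature in a desiccator, allowing about 30 minutes, before opening it.
- On first opening, quickly divide the powder into weighed portions of a few milligrams, so that each is opened only once.
- Store these tightly capped at −20 °C, in a sealed container with fresh indicating desiccant.
- Make a 100 mM stock, about 28 mg/mL for the bromide salt, in cold water on the day and keep it on ice.
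- Keep diluting into recording solution immediately before each application, since the half-life is only around ten minutes at pH 7.5 and room temperature.

If weighing small portions is awkward, single-use aliquots of aqueous stock frozen at −80 °C are a practical alternative, provided you check them periodically against fresh material.

When the new vial arrives, measure the modification rate on your Shaker control at a concentration low enough to resolve the time course. That makes a better benchmark than final inhibition, because partly degraded reagent can still reach 90% given enough time. Until then, you can carry on with your neighbors' material if they can spare it.

Do also review the experiments done with this vial since its last successful positive control. Any apparently unreactive cysteines need retesting, and modification rates may have been underestimated even before the failure became obvious.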